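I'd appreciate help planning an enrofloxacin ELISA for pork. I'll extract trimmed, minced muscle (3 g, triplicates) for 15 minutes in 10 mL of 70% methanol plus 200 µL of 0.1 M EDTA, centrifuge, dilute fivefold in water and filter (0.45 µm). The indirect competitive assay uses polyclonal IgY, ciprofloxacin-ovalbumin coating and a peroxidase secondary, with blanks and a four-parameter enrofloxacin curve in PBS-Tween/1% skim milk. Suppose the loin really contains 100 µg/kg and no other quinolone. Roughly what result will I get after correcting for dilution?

Your 3 g portion contains 300 ng of enrofloxacin. With 10.2 mL of added liquid and roughly 2.2 mL of tissue water, complete extraction gives about 24 ng/mL, or about 5 ng/mL after dilution. That is a reasonable level for a competitive ELISA, though it should fall within the working part of your curve.

One concern is that the meat could retain drug. Enrofloxacin binds proteins moderately and chelates metal ions, but 70% methanol denatures the proteins and dissolves this amount easily, while EDTA limits metal binding. Halving your result would require half the drug to remain bound in the pellet. From minced, trimmed muscle, a loss of roughly 10–20% is more plausible.

The extract could also weaken antibody binding relative to your buffer standards, which would make you read high. However, fivefold dilution brings methanol down to about 11%, and mixing with an equal volume of antibody would halve that again, to a level most antibodies tolerate. Much of the protein has been precipitated, and the tissue is diluted about twentyfold overall, so I would expect only a modest bias. The ciprofloxacin coating adds no cross-reactivity correction, since both standards and samples contain enrofloxacin competing against the same coating.

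You should get a result near the true value, roughly 80–100 µg/kg, with ordinary assay variation sometimes taking it a little outside that range. Multiply the measured ng/mL by five and by the total extract volume, then divide by 3 g. Using 10.2 mL instead of about 12.4 mL will lower the figure by around 18%, so state which you use. Blank loin spiked at 100 µg/kg will give you the actual recovery, but the plan is sound as it stands.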